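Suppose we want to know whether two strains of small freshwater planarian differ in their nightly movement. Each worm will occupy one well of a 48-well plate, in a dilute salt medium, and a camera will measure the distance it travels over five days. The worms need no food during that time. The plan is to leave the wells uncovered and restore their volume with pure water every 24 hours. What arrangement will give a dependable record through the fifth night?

Begin with what a well contains. A volume V at salt concentration C holds an amount of salt CV. Evaporation removes water and leaves the salt, so after a fraction f of the water has gone, the concentration is C/(1 − f). Losing a tenth, for example, would raise it by about 11 percent. Refilling returns it abruptly to C. The animal therefore experiences a slow rise and a sudden fall every day, although the well looks the same after each refill.

Now consider the record. Zebrafish larvae in open, refilled wells show weaker and shorter-lived activity than those in sealed wells, which suffer no evident harm. My own view is that the repeated rise and fall in salt is what weakens them. To remove that cycle we must bring f close to zero, which means covering the wells with a film the camera can see through.

A film also restricts air exchange, and the salt calculation says nothing about whether a worm will get enough oxygen. Usable zebrafish recordings from day 4 through day 7 make sealing worth trying, but planarians may respond differently. These considerations give the procedure.

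First, divide worms of similar size from each strain between two plates, one animal per well. Include spares, because sealing traps bubbles in some wells. Second, close one plate with optical adhesive film and leave it closed, while refilling the open plate daily. Third, record both together for all five days, since a shorter run cannot reveal a late decline. Fourth, exclude and count the wells with bubbles. Finally, compare survival, final-day movement and day/night contrast within each strain.

Seal the plates for the strain comparison if both strains do at least as well under film and enough wells remain. Otherwise, try a different film or continue with open, refilled wells.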